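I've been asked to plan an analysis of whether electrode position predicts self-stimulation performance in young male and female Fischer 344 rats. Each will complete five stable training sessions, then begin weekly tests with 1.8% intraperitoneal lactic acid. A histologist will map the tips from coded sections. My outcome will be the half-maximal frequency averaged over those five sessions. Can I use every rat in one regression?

Biased mapping shouldn't be a problem, since the sections are coded.

What catches my eye is one insult shared by two groups, which can affect them unequally however alike they start. Females of this strain can be as depressed by 1.8% as males by 5.4%, and on slender evidence 5.4% can impair females for at least two weeks. Labs disagree, so anyone analysing the acid tests should check sensitivity and recovery by sex.

But that can distort only measurements made after an injection. My five sessions all precede the first one, and later acid cannot change them. I need no calibration or extra washout for this question. I'll take one mean log frequency per rat and regress it on tip position, including sex as I ordinarily would.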